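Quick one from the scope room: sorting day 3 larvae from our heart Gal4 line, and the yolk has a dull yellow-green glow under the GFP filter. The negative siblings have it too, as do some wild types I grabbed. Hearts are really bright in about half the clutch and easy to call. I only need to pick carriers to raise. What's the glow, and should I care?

That's normal yolk autofluorescence, and you can ignore it. The yolk contains naturally fluorescent compounds, and seeing the same glow in wild types tells you it has nothing to do with your transgene. Bright hearts in about half the clutch is just what you'd expect from an outcross of a heterozygous carrier.

Pick the larvae with bright hearts, favoring those with inflated swim bladders by day 5 and no swelling around the heart. If the signal comes from a UAS reporter, choose ones with strong, even expression, since patchy hearts can reflect silencing that tends to worsen over generations.

If the glow ever gets in the way, a bandpass GFP filter will cut much of the yellow that a longpass filter lets through. For today, carry on sorting.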